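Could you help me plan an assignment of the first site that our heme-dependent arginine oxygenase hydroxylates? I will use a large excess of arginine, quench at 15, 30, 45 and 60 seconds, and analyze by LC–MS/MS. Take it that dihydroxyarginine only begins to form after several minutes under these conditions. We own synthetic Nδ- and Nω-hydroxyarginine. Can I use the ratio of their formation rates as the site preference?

Yes, you can. Monohydroxy peaks need extra scrutiny when a sample has contained Nδ,Nω-dihydroxyarginine, which disappears from quenched supernatants over a week at room temperature while the monohydroxy signal increases. Your reactions end before any forms, so neither isomer can have come from it.

Add an internal standard at the quench, remove the protein and inject promptly. Run a time-zero sample and a no-enzyme control to account for background from the arginine and reagents.

The two isomers coelute, so put most of your effort into telling them apart. Use your standards to choose distinguishing MS/MS fragments, calibrate each response, and check with known mixtures that a large amount of one does not register as a little of the other.

Plot each background-corrected concentration against time and fit the linear portion. The fraction of initial hydroxylation at Nδ is the Nδ slope divided by the sum of both slopes. If one isomer is undetectable, give a limit for it.

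Treat whatever forms above background as a direct product, and report the slope ratio as the site preference.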